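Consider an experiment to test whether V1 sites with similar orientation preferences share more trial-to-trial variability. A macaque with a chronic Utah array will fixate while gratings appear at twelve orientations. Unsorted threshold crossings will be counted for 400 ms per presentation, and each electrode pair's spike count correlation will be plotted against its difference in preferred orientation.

Detection should follow whitening across channels. In such recordings, unwhitened electrodes often cross threshold within ±0.5 ms of one another, and correlations are broadly elevated. Whitening largely eliminates these coincidences while sparing most channels' rates and waveforms.

Take the high-passed, median-subtracted continuous voltages X, decompose their covariance as EΛEᵀ, and form W = EΛ^(−1/2)Eᵀ, regularizing near-zero eigenvalues. Refit W from X, omitting events that cross 3σ in WX, and apply it to the entire record. Build the plot from crossings detected at 6σ of the whitened background.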